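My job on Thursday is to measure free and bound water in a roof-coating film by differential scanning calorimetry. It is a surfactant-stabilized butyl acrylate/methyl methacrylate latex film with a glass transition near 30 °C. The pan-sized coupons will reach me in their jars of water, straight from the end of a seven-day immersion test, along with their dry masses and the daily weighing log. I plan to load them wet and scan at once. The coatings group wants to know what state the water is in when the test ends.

I should scan them as soon as they arrive, just as planned.

The time to worry about a prompt scan is when a dried film first meets water in the pan. This kind of acrylic absorbs over days, so a freshly wetted piece gives a low figure for total bound water and no freezing bound water peak, even at −60 °C. The remedy is about a week in excess water. My coupons will have had exactly that in the immersion test, and they will still be wet. Another week would only move me away from the time point the group is asking about.

This is my order of work for Thursday.

1. I'll match each coupon to its recorded dry mass and leave it in its jar until the instrument is ready.
2. I'll take it out, weigh it and seal it in a pan without letting it dry. Subtracting the dry mass gives me the total water loaded.
3. I'll run between −60 and 60 °C at 5 °C/min. I need the cold end of that range, because stopping at −30 °C would hide freezing bound water however well soaked the coupon was.
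4. I'll work from the cooling trace, looking for supercooled free water at about −20 °C and freezing bound water at about −45 °C.
5. I'll integrate the free-water peak and turn its heat into a mass with the enthalpy of freezing at that temperature. Whatever remains of the total water is bound water.
6. I'll look at the last few entries in the weighing log. If the mass is still rising, I'll say that these are seven-day values and that uptake had not reached equilibrium. They answer the group's question either way.

The report will give the seven-day immersion and the scan program next to the numbers. I'm keeping Thursday's slot and going directly from jar to balance to pan.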